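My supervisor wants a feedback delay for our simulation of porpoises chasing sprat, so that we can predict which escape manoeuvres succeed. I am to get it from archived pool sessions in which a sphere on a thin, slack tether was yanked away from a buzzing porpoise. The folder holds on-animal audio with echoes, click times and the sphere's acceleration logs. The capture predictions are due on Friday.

Every prediction depends on where I start the clock. Acceleration can begin some 100 ms early, while the tether tightens and the sphere rotates with little echo change. Counting that could double my delay and let too many simulated sprat escape.

I'll build echograms and time click responses from the apex of each sharp V, where target range turns upward. The logs will supply pull strength. I'll also check that echoes stay steady during the lead. Since the apex can understate delay, I'll rerun the model with timing from the first slope change.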